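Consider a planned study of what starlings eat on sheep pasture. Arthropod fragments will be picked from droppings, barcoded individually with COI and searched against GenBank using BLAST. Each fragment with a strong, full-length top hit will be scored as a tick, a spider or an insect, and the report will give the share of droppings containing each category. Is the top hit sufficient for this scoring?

Barcodes are inherited and accumulate changes as lineages diverge, so a strong, full-length match ordinarily links a fragment to its own species or a relative. The name comes from the depositor. It follows that a reference bearing a relative's name, or a missing species, can produce the wrong species even at 100% identity. A species list would therefore require checking hits in a tree with independently identified references. Here, however, exchanging one tick for a related tick still scores as a tick, and likewise for spiders and insects. The reported shares are unchanged, so score the fragments by their strong top hits.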